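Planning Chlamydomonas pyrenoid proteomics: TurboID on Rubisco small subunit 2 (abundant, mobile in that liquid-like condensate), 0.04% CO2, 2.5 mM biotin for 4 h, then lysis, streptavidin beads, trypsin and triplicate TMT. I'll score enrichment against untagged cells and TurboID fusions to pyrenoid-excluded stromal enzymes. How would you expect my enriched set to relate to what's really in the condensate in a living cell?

Your TMT ratios will report how much of each protein acquired biotin near the bait over four hours, relative to the controls. That depends on proximity, residence time and exposed lysines. Naturally biotinylated proteins and bead binders also give signal, but the untagged cells account for those. If the bait never concentrated in the pyrenoid, you would see broad enrichment over untagged cells, but little beyond Rubisco and its immediate partners over the stromal fusions.

Could you get that narrow, bait-specific list even with correct targeting? The labelling radius is only roughly 10 nm, so direct partners have an advantage. But to escape labelling, another matrix protein would have to stay away from tagged Rubisco for hours. Rubisco makes up most of the matrix, is packed at spacings comparable to that radius, and mixes within seconds to minutes. Binders and non-binders alike will meet it repeatedly, so this bias should affect ranking much more than membership.

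The other concern is that labelling accumulates while proteins move between compartments. Some bait is in the stroma, so a few Rubisco assembly factors could score, while a true resident with a large stromal pool could be labelled equally by your controls and drop out. At 0.04% CO2, however, roughly 90% of Rubisco is in the pyrenoid, so this should mainly affect borderline cases.

I would expect your enriched set to be a largely genuine but incomplete picture of the living condensate and its borders, extending beyond direct Rubisco binders. It should include Rubisco, EPYC1, probably Rubisco activase, and matrix-facing proteins of the tubules and starch sheath, such as the RBMPs and SAGA1. It will tend to miss tubule lumen proteins, scarce or lysine-poor proteins, and those shared evenly with the stroma. Use the stromal comparison for your high-confidence list, and don't read absence as exclusion.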